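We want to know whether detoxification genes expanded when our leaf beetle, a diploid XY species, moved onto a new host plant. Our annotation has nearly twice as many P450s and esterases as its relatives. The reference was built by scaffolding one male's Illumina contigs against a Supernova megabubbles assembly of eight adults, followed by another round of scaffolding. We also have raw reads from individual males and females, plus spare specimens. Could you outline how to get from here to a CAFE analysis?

Assemblies like yours arise when Supernova writes both haplotypes of phased regions into one file and a scaffolder then installs those alleles as separate loci. Clean starting contigs do not prevent this, and pooling probably aggravates it. Expect many or most complete BUSCOs to be falsely duplicated. CAFE would read the extra gene copies as expansions, so settle the reference first.

1. Run BUSCO on the contigs, the guide and each scaffolding stage to see where duplication enters. Copies occurring almost always in pairs suggest alleles.

2. Run it on the annotation with one isoform per locus. Further scaffolding can lower genome-mode duplication while the annotation remains redundant.

3. Build a replacement, which is the step that matters most. Sequence one beetle with linked reads, export as pseudohap2, and keep one pseudo-haplotype. Re-exporting the pool has not been shown to work.

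4. Check the replacement for duplicated BUSCOs and half-depth regions. Compare both assemblies' lengths, excluding scaffolds under 250 bp, with a k-mer estimate from one individual. Pooled reads can inflate that estimate, and matching flow cytometry is no validation because it includes unassembled repeats. If haplotigs remain, run Purge Haplotigs and recheck.

5. Label BUSCOs as duplicated or single-copy in the old reference. Map raw reads to the replacement and calculate each gene's mean depth, with and without alignments of mapping quality zero.

6. Divide the duplicated group's median depth by the single-copy group's. A ratio near one indicates artifacts, while a ratio near two supports real copies collapsed in the replacement. Compare the distributions with a one-sided Kolmogorov-Smirnov test.

7. Confirm that you can detect a twofold difference. X-linked genes should have half the autosomal depth in males and equal depth in females.

8. Reannotate, retain depth-supported duplicates, and recount the families for CAFE.

Evidence on the size of this effect is narrow, so let your own audit establish how much of the expansion survives.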